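A simulated free energy curve that hugs every data point can pass for an excellent fit. Yet if its noise was fixed at sampling error alone, the closeness may be a symptom. With no allowance for model mismatch, the fitting procedure sacrifices smoothness and follows meaningless residuals.

An enzyme structure can mislead just as quietly. The crystallographer enters zinc because zinc was added, although the protein has kept manganese, probably from its host. Refinement conceals the lighter atom by lowering its occupancy or smearing it out. Both fits succeed by distorting something they were allowed to change.

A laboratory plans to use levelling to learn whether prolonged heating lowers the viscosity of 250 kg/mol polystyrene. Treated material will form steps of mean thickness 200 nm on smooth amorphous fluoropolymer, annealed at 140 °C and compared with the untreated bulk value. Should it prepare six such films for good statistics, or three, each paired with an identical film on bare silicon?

With coated samples alone, the behaviour at the wall must be assumed, like the noise or the metal, and viscosity takes up any error. Assuming no slip would make intact polymer appear degraded, and all six replicates would agree.

The effect is large. Above roughly 100 kg/mol, the slip length b on this coating stays near 300–350 nm, despite the suppression of slip in slow flow. This plateau is of the order of monomer size times monomers between entanglements, whereas values of tens of nanometres belong to short chains. At mean thickness h₀ = 200 nm, 1 + 3b/h₀ is about six, so undamaged material would seem to have lost over 80% of its viscosity.

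Choose the paired design. Noise can be inferred within one fit, but slip, like the metal's identity, calls for a separate measurement. Anneal each pair together and judge degradation from the no-slip fit on silicon. Then keep that viscosity and the measured thicknesses fixed, and fit only b to the coated partner.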